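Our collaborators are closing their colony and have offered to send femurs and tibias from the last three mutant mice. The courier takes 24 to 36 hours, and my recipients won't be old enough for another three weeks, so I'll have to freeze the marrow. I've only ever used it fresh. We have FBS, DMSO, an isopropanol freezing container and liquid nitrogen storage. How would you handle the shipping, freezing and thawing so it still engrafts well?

Frozen marrow engrafts well. Have intact, cleaned bones shipped overnight in medium with 2% FBS on wrapped cold packs, never dry ice. Include wild-type bones so your controls get identical handling.

Flush on arrival, keeping donors separate, and skip red cell lysis. Freeze 10 to 20 million cells per 1 mL vial in cold 90% FBS, 10% DMSO. Put the isopropanol container straight at -80°C, then move vials to nitrogen the next day.

Thaw quickly at 37°C, add 10 mL warm medium with serum dropwise, and spin at 300 g for five minutes. DNase I limits clumping. Wash into PBS, filter and inject promptly, giving 1.5 to 2 times your usual viable dose. Budget for losing half the cells, and practise on a wild-type vial first.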